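When you mutate a C-terminal 14-3-3 motif, a variant that looks dead in cells can still bind well once phosphorylated. In the human TASK-3 channel tail, deleting the valine after the phosphoserine removes most of a reporter's surface expression, yet weakens phosphopeptide binding only severalfold to roughly twentyfold for every 14-3-3 isoform except sigma. For most isoforms, that is still low micromolar, and tighter than the functional TASK-1 tail. Calling this mutant a binding knockout misjudges its affinity and hides a second defect.

The deletion also cuts phosphorylation by purified PKA about threefold and leaves much of the TASK-3 reporter unphosphorylated in cells. Trafficking probably fails because poor phosphorylation and weaker binding combine. Alternatively, weaker binding could be the main defect, exposing the phosphate to phosphatases. TASK-3 binds purified yeast COPI, the retrieval coat, more strongly than TASK-1 does, so it may need tighter 14-3-3 binding to reach the surface.

Treating the deletion as a knockout remains right for sigma, whose binding becomes too weak to measure. Unphosphorylated TASK tails bind no isoform detectably, so use serine-to-alanine as your nonbinding TASK-3 control. The deletion still serves if you only need poor surface expression.

Expect both defects in TASK-3. The same deletion in TASK-1 leaves the tail phosphorylated in cells, and its effect on affinity beyond TASK-3 is not established. For other motifs, run parent, deletion and serine-to-alanine constructs from cells on one Phostag gel, with and without phosphatase; 75 µM Phostag is one workable choice. If the deletion is phosphorylated normally, examine binding to 14-3-3 and other partners such as COPI. If it is underphosphorylated, the cellular phenotype cannot tell you its affinity. Compare it with the parent in a short kinase reaction, for example 10 minutes at room temperature with 20 nM PKA and 100 µM ATP.

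A synthetic phosphopeptide lets you measure binding without depending on a kinase. One way is fluorescence polarization, titrating 10 nM labelled peptide with 1 nM to 100 µM 14-3-3, with unphosphorylated peptide as a control. Include several isoforms, since sigma alone misses the TASK-3 mutant's binding. For planning the titration, a Kd of 3 to 25 times the parent's is only a first guess.

Before calling any such variant a binding knockout, titrate its phosphopeptide beside the parent's and measure its phosphorylation separately.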